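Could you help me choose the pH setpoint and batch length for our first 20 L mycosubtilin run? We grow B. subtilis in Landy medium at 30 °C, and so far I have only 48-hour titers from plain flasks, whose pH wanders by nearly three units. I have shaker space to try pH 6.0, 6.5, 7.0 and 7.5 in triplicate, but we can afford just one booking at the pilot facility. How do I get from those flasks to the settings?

Most people would first put MES in the acidic flasks and MOPS in the rest. However, 100 mM MES can lower mycosubtilin roughly sixfold relative to MOPS at the same starting pH, and it can depress surfactin too. You could end up choosing too high a setpoint because of an ingredient your reactor will never contain. Mixing the two risks suppressing every flask.

1. Use only MOPS, at 100 mM (20.9 g/L free acid), and accept a little extra drift. Adjust each complete medium at 30 °C, then filter-sterilize it. Keep an unbuffered control.

2. Calculate capacity as 2.303 × C × f × (1 − f), where C is the buffer concentration and f = 1/(1 + 10^(7.2 − pH)). Your four conditions give about 13, 32, 55 and 51 mM per pH unit. Expect the pH 6.0 flasks to acidify most, and use a controlled vessel if you must hold that value.

3. Before admitting another buffer, run it beside MOPS at a matching starting pH. If titers differ, pH-controlled cultures with and without it will distinguish inhibition from drift.

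4. Record pH, dry biomass, mycosubtilin and surfactin every 12 hours for at least 72 hours, and longer if titers are climbing. Your 48-hour sample could miss both a mycosubtilin peak and a late surge of surfactin.

5. Select setpoint and batch length together from titer, product per gram of dry biomass per hour, and the product ratio. Consult the actual pH curves. If buffered cultures grow well but yield less than the control, suspect the buffer.

The evidence against MES is limited to one strain and medium, and a contaminant could be responsible, so use step 3 to check your strain. Treat pH 6.5 as a promising candidate until your results are in. With automatic titration, the 20 L run needs neither buffer.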